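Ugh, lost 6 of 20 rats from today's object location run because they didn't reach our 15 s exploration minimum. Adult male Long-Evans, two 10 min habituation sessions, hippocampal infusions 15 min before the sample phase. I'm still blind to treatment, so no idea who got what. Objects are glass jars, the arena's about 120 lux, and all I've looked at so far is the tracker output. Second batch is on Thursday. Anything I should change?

Hand score the videos before changing anything, because the tracker may be missing real exploration. Glass produces reflections, and nose detection often fails right beside an object. Score the six failures and a few passes while you're still blind, counting the nose within 2 cm and directed at the jar, then watch with the tracking overlay.

If they clear 15 s by hand, rescore all twenty and you may have your rats back. For Thursday, check that the zones extend far enough around the jars and use the nose point rather than body centre, or simply score manually.

If they really are hugging the walls or freezing, anxiety is my next bet. Your 120 lux is on the bright side, so drop to an even 20 to 40 lux and confirm tracking still works. Add one or two habituation sessions under that lighting, each preceded by a mock infusion so the restraint is familiar.

If they move freely but ignore the jars, use opaque, textured objects that they can't tip or sit on, tried first on a spare rat. As a fallback, let the sample phase run until each rat accumulates 15 to 20 s, capped at ten minutes to stay near your intended drug window.

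The drug could also be suppressing exploration, especially if those six look sluggish or hyperactive. Ask a colleague with the code to check whether failures cluster in one group without giving you identities. If they do, the dose needs reviewing, and excluding them would bias the comparison. If you're infusing picrotoxin, particularly ventrally, even a nominally subconvulsive dose can cause seizure signs and reduce exploration. This varies between labs, so check the videos for wet dog shakes, twitching or wild running, and lower the dose before Thursday if you see them.

Keep the 15 s criterion, since lowering it after seeing the data is hard to defend. If you alter lighting, objects or timing, balance treatments within Thursday's run and include batch in the analysis. Today's true failures can be retested with new objects after washout, if your protocol allows another infusion.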